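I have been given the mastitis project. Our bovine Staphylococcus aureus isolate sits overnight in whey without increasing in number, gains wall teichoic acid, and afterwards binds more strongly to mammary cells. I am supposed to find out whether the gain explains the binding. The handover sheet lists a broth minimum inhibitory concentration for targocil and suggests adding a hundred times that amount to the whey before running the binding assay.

Compare targocil with the first-step inhibitors tarocin A1 and tunicamycin, separately, and measure the polymer before testing binding. I cannot trust broth potency here, since nondividing cells in serum can keep gaining teichoic acid under heavy targocil dosing while first-step inhibitors stop the gain. That evidence is narrow, and whey may differ. I will extract equal cell numbers, quantify alcian blue gels and D-alanine, and calculate (inhibitor − broth)/(whey − broth) for each. I will interpret binding only at sublethal doses giving values near zero. Otherwise, unchanged binding might just mean failed inhibition.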